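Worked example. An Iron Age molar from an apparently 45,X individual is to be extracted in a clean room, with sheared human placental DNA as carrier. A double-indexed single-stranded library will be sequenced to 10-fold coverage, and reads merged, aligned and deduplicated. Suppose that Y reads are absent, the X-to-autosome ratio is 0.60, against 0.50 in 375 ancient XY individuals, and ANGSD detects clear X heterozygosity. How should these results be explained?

Your result resembles 45,X/46,XX mosaicism, but your extract contains something the reference individuals presumably lacked, which is deliberately added human DNA. Sheared placental DNA will enter the library, receive the same indexes and align alongside the ancient fragments. Neither the clean room nor deduplication removes it, and dividing by autosomal coverage doesn't cancel it.

Would there be enough to matter? If a fraction f of the human reads comes from XX carrier, a pure 45,X sample gives a ratio of 0.50 + 0.50f. Only 20% carrier produces 0.60, and carrier could easily contribute that much or more. A female placenta would also add no Y reads, while its different X alleles would produce the heterozygosity ANGSD detects. Both observations therefore follow without a second cell line.

The likeliest explanation is a single-X individual mixed with female carrier DNA, and these data don't establish mosaicism. Check for mixed mitochondrial haplotypes, then restrict the analysis to reads with terminal deamination. I would expect the ratio to fall towards 0.50 and the heterozygosity largely to disappear. Confirm the karyotype with a fresh extract made without human carrier.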